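# Find the sympathetic trunk before cuffing the macaque vagus

A nerve chosen for stimulation may have a close neighbour with the opposite effect. In the left neck of rhesus macaques, the sympathetic trunk usually runs alongside the vagus, and in a minority of animals the two merge. A cuff electrode can stimulate any nerve it encloses, so placing it around an apparently single nerve, with the outer sheath (epineurium) intact, can capture both.

Sympathetic activity speeds the heart and vagal output slows it, so each can mask the other. Enclosing a presumed sympathetic branch with the vagus appears able to raise heart rate, although the evidence is thin. Sympathetic stimulation is a possible reason, but a reflex from vagal sensory fibers, varying with cuff position, could also explain it. A rise therefore warrants inspecting the cuff, while neither a steady heart rate nor slowed breathing proves that the trunk is excluded.

Separating the nerves before cuffing is a workable approach. When the trunk is distinct, standard microsurgical dissection is enough and the epineurium can stay intact. Merged nerves cannot be separated without opening their shared sheath, which risks injuring the fiber bundles. Even then, some sympathetic fibers may remain within the vagus.

Breathing shows vagal engagement better than heart rate does. Under propofol, with the trunk excluded, stimulation above a threshold of about 1 mA roughly halves respiratory rate, with slowing beginning after about 15 seconds, while heart rate barely changes. Whether this anatomy and response extend to the right side or other species, or the response to other anesthetics, isn't established.

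To learn whether capture matters in your preparation, compare heart rate responses with a separable trunk inside and outside the cuff in one anesthetized animal. Alternate placements several times at the same site, current and anesthetic depth, looking for a difference beyond the variation from reseating alone.

By default, do the following:

1. Free about 3 cm of vagus and trace the trunk along the whole exposure. Suspect merging wherever you cannot follow it.
2. Separate the trunk, delicately opening the shared sheath only if the nerves are merged.
3. Seat the cuff with the trunk outside every coil. Bipolar helical cuffs of 2 mm inner diameter work in animals weighing 8–12.5 kg.
4. With the animal breathing spontaneously under propofol, deliver 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds between them. Step the current up within 0.2–2 mA until breathing slows.
5. Expect slower breathing from about 1 mA, with little cardiac change. If heart rate rises, look for enclosed sympathetic tissue, reseat the cuff and retest before closing.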